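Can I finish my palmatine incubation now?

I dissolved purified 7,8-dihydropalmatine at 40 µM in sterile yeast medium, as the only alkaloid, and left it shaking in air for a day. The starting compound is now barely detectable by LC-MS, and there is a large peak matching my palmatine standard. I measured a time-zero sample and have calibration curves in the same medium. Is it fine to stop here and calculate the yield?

Yes, you can stop and quantify it in the ordinary way.

A vanished starting peak is misleading when people heat broth containing tetrahydropalmatine or canadine. Those compounds have to give up four electrons, and they drop out of view at the first step. Material then seems to linger in partly oxidized forms, so product can keep accumulating for a day or more after most substrate has gone. In that situation you would keep heating until the product leveled off.

You started with 7,8-dihydropalmatine, however. It is already halfway there, and a single two-electron oxidation takes it to palmatine. There is no further intermediate oxidation level at which you would expect a lasting backlog. This isomer also normally oxidizes in medium within a day, which fits what you see.

Read both samples against your calibration curve, subtract the time-zero palmatine from the final palmatine, and divide by the measured starting dihydropalmatine, all in molar units. Report that as your net yield, and report any shortfall as unrecovered material. A prolonged heating step is unnecessary.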